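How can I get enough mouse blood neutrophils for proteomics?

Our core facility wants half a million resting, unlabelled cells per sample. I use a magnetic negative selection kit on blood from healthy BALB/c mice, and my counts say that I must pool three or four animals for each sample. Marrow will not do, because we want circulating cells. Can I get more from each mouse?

Deplete the donors' platelets before you collect blood. Platelets often stick to mouse neutrophils, probably dragging them into the discarded fraction, and washing clears only the unbound ones. Once ethically approved, give roughly 2 µg/g of anti-GPIbα intravenously, several hours to a day beforehand. Check by CD41 staining that platelets have dropped by more than 90%, and take care, as the mice will bleed readily. You might get two to three times as many cells. Support for this is limited, so compare recovery, activation and protein profiles against isotype-treated donors first.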